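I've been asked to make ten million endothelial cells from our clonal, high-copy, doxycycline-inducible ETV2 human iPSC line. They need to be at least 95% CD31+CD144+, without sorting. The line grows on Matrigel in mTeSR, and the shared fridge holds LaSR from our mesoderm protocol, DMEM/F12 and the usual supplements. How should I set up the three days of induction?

The transgene specifies the destination, which makes it tempting to treat the liquid around the cells as mere life support. Yet the same forced instruction can convert very different shares of a culture under different conditions, and a recipe suited to stepwise development needn't suit a shortcut.

I would naturally reach for LaSR, our endothelial medium. With direct ETV2 induction, that could leave me around 30% pure and blaming the clone. Even mTeSR can do better, at about 80%, while plain DMEM/F12 can exceed 90%. Adding insulin lowers purity, but mTeSR contains it too, so the ranking remains unexplained. Nor does every lab see it, so I'll first compare the three media in small wells by day 3 flow.

If that agrees, I'll induce for purity and grow for numbers later. I'll seed four million cells at 200,000/cm² in mTeSR with ROCK inhibitor. The next day, the nearly confluent sheet gets DMEM/F12 with nothing but 1 µg/mL doxycycline. Numbers will fall, and I won't add supplements to save them. On day 3 I'll replate at 30,000/cm² on collagen IV, in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, expecting roughly four cells per starting cell by day 5.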